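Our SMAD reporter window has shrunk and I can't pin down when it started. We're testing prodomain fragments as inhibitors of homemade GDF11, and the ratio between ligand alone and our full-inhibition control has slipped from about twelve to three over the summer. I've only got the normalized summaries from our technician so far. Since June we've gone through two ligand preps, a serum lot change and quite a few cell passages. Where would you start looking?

I'd start by asking your technician for the raw firefly and Renilla counts, with plate maps, back to June. The ratio can't tell you whether the ligand signal fell or the inhibited signal rose. Plot untreated, ligand-only and full-inhibition wells by date, marking each reagent change, and look for these patterns:

1. If the ligand signal fell, weaker GDF11 is my first bet, followed by reporter drift with passage. Dose each prep by its EC50, or thaw early cells.
2. If untreated and inhibited wells both rose, suspect TGF-beta or activin activity in the new serum. Assay in 0.1 to 0.5% serum after a few hours of starvation.
3. If only inhibited wells rose, the control inhibitor has deteriorated, or the new prep contains excess GDF11 or contaminating TGF-beta. Titrate fresh inhibitor and try a TGF-beta antibody. If you acid-activate partly purified GDF11, which can also activate contaminants, check an acid-treated empty-vector prep and dose by the activity that 100 nM GASP1, a selective GDF8/GDF11 antagonist, blocks.
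4. If Renilla shifted or counts approach background, check cell health, substrate and any transfection step.

Then run one experiment crossing early and current cells with old and new serum, if available, titrating both preps against commercial GDF11 from about 0.1 to 100 ng/mL. Include your inhibition control, plus 10 µM SB431542 to define the true floor.

Resume fragment testing near the EC80, using single-use ligand aliquots with 0.1% BSA because GDF11 sticks to plastic. Recheck key summer IC50s, since they depend on the active ligand dose.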